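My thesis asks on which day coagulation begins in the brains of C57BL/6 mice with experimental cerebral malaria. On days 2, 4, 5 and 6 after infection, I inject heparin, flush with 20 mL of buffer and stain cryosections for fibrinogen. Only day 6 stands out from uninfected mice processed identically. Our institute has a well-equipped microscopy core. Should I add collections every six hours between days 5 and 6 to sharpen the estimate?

Look earlier, in living mice. The first coagula in this model are mobile and transient, and can precede convincing section staining by several days. Your heparin and flush probably remove them, however closely you space collections.

Beginning on day 2, image infected and uninfected animals without heparin. Inject green fluorescent fibrinogen intravenously (100 µL, 1.5 mg/mL) both 48 and 24 hours beforehand, and use intraperitoneal Evans blue (2%, 4 mL/kg) to show plasma. Thin the skull gradually under irrigation, then collect four to six two-photon stacks and 15–45-minute movies.

Count bright moving coagula, stationary occlusions and dark, nonflowing segments separately, summarising by mouse. Afterwards, perfuse and stain those brains to see whether sections miss what you watched. That check matters because the live evidence is limited and washout has not been directly demonstrated.

If day 2 is positive, move earlier. Your thesis should distinguish the first visible coagula in superficial cortex from the first flush-resistant deposits, and use sections for deeper structures.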